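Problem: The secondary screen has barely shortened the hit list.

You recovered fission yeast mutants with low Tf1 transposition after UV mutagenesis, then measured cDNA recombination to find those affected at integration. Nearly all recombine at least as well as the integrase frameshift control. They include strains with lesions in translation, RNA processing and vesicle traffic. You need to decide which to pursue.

Likely cause: Hits are commonly scored against the frameshift, which sets the bar about a third too low. It eliminates integrase protein, and the protein stimulates recombination independently of catalysis. Expect a host blocked solely at integration to keep roughly two-thirds of wild-type recombination, compared with less than half for the frameshift.

Remedy: Build several integrase active-site substitutions and verify that they abolish integration without lowering protein. Assay them with wild type, the frameshift and your hits in liquid cultures, counting recombinants per viable cell. Patches can conceal two- to fourfold losses.

Average the substitutions' fractions of wild type to obtain B, and divide each hit's fraction R by it. Draw a cutoff just beneath B, such as R = 0.60 if B = 0.67. That margin is a judgment based on few alleles, so check it against your own variation. Hits at the frameshift level fail and cannot be labeled integration-specific.

If many hits remain: Quantify Gag and integrase in all of them, because poorly expressing strains can pass. Set aside any down twofold or more, and examine mature cDNA by DNA blot before listing the rest as late-step candidates.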